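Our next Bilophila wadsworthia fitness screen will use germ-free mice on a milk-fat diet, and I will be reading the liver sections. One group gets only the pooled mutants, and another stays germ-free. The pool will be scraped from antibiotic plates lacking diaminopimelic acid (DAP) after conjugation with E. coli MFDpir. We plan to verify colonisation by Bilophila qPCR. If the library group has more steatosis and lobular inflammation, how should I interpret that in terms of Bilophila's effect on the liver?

Higher scores would show an effect of the inoculum, which may hold more than Bilophila. Germ-free mice given only this kind of library can have E. coli in their stool DNA, even after antibiotic selection without DAP. It may be donor that survived the plates, or another E. coli strain introduced by cross-contamination.

Your current safeguards do not settle the matter. A donor expressing the transposon's resistance gene withstands the antibiotic, leaving only DAP starvation to act against it, and Bilophila primers cannot detect E. coli. I would work in this order.

1. Culture the gavage material in air, which excludes Bilophila, on plates with and without DAP. Use MFDpir as the positive control and test any colonies for pir.
2. If donor grows, hold the gavage. See whether an additional, independent counterselection that spares Bilophila removes it, and confirm purity before going on.
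3. Once the mice are colonised, culture their stool under the same conditions, including a sample at necropsy. Do this even if the gavage material was clean.
4. For a DNA-based view, run shotgun taxonomic profiling on stool. Multiply each species' fraction by the total flow cytometry count to estimate its load, bearing in mind that sequencing does not distinguish live cells from dead.
5. Score steatosis and inflammation blind, then match each liver to that animal's microbiology.

If both the inoculum and the mice are free of detectable E. coli, interpret the histology as planned and quote the limit of detection. If neither can be tested, label the group "mice given the library" and explain that you could not exclude donor carryover.

If E. coli appears, it could be influencing the liver, but its presence does not show that it is. Report the scores under mixed exposure, and reproduce the lesions on the same diet with pure B. wadsworthia or a library verified free of donor before calling them Bilophila injury.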